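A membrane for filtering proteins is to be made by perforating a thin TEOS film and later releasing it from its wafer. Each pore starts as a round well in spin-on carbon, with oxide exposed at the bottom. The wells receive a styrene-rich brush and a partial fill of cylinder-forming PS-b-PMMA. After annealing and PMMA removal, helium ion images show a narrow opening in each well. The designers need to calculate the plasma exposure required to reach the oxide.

The exposure follows from where the chains sit before development.

Begin with the boundaries. A single brush treatment can make carbon prefer PS while TEOS continues to prefer PMMA. Walls that prefer PS push PMMA into a central cylinder. One might expect a PMMA-preferring floor to anchor that cylinder, but it can instead cover itself with a separate PMMA layer. Every block in that layer is joined to a longer PS block, which must lie above it. The cylinder therefore ends on PS, and development leaves a plug that overhead images cannot reveal. Expect tens of nanometers, whereas the brush contributes only a few.

Since composition cannot establish these preferences, derive a test from lamellar films of period L0. With PS at the free surface, a PS-wetting substrate favors thicknesses nL0, and a PMMA-wetting one favors (n + 1/2)L0, for integer n. A film of 1.25 L0 must therefore split into levels of L0 and 2 L0, giving islands, or 0.5 L0 and 1.5 L0, giving holes.

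This leads to the following procedure.

1. Prepare flat carbon and TEOS samples, each with and without the brush.
2. Anneal lamellar PS-b-PMMA on them at 1.25 L0 and view them optically. Use bare oxide as the PMMA-wetting standard, because hot anneals make the free surface nearly neutral.
3. Predict a plug if brushed carbon gives islands and brushed TEOS gives holes.
4. Obtain the total residue thickness h by cross-sectional TEM of developed wells. The flat samples cannot supply this number.
5. For an in-hole rate r, apply directional oxygen plasma for t = h/r plus overetch. Check that the surviving mask can withstand the fluorocarbon etch.
6. Etch the oxide, strip the mask, and verify pore opening and width.

This reasoning covers PS-wetting walls only, and h must be remeasured whenever geometry, fill or grafting changes.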